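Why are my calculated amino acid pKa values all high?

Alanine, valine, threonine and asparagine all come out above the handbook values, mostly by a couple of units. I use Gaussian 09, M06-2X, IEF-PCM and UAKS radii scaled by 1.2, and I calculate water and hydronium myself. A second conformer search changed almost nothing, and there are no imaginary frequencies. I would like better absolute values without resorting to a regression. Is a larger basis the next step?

A larger basis will probably raise them further, perhaps because UAKS radii were calibrated with small ones. Change the solvent treatment first.

Some electron density always lies outside the cavity, particularly in zwitterions and anions. The older D-PCM, given explicit compensation for that charge, appears to remove much of the upward bias you see. Typical error falls by around 0.5–1 unit. Uncompensated D-PCM offers no such improvement.

On your existing solution geometries, run:

`M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`

The PCM input needs `ICOMP=4` for the compensation, plus `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Look in the log for the compensation and the cavitation, dispersion and repulsion contributions, then add your thermal corrections.

Rerun water and hydronium too, since mixing in old or experimental solvation energies can upset error cancellation. With ΔG for proton transfer to water in kcal/mol (298 K, everything at 1 M), pKa = ΔG/1.364 − 1.74.

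This advice rests on amino acids alone, so let your handbook values confirm it. Should you later allow a fitted offset, IEF-PCM may do just as well.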